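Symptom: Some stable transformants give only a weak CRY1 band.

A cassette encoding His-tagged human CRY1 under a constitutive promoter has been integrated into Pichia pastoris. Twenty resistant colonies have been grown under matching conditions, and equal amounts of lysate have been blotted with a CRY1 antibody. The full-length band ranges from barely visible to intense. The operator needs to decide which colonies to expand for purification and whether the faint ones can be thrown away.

Remedy: Keep the strong producers and discard the faint ones. Low total CRY1 can conceal a working clone when the host has the CLOCK-BMAL1 loop, because added CRY1 suppresses the native gene and its own stabilizing PER partners. This host is a yeast and has none of that circuit, so band intensity is a fair guide to yield. Normalize the full-length band to a total protein stain, rank the colonies, and confirm the best three in fresh cultures before scaling up.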